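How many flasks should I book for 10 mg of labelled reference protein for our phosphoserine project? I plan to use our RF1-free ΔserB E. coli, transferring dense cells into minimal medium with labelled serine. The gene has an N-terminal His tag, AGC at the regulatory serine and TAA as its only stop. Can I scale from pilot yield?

Best answer: You are judging by total output, which misleads when a bypass replaces the intended process. Cells missing a Golgi sorting factor, for instance, can export cargo at normal speed through apparently unsorted tubules.

In your host, the bypass is misreading of amber codons by near-cognate tRNAs. High-density phosphoserine preparations can therefore give excellent yields of mostly unphosphorylated protein.

That requires an amber codon, however, and your gene has none. AGC is read as serine, and release factor 2 terminates at TAA. Use the dense transfer as planned, divide 10 mg by the pilot's purified yield per flask, and round up.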